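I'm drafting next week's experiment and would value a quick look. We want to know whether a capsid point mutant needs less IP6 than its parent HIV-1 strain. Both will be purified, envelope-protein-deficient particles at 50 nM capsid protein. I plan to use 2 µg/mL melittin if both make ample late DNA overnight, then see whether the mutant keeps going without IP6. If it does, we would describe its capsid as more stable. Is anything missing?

First run the parent with and without 40 µM IP6 at your intended melittin dose, and confirm that omission clearly cuts late DNA. Ample yield cannot tell you that. Under about 2.5 µg/mL, even ordinary capsids can support late synthesis unsupplemented, perhaps sheltered by leftover membrane. If the parent's two reactions are close, try 10 µg/mL next, where such particles reverse transcribe efficiently and omitting IP6 impairs them. Titrate the mutant too, with the same pairs. Credit it with greater stability only if it keeps going without IP6 at a dose where the parent falters.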